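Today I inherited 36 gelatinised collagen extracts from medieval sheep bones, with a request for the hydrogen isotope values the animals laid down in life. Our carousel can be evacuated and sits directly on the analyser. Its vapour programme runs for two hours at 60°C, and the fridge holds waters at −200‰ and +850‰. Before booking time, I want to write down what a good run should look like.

My prediction depends on how much hydrogen exchanges. I remember 17–25%, but that comes mostly from offline equilibration, where moisture picked up during transfer may inflate it. Halving it for mild heating would still anchor me to the wrong technique. For our online system I should expect about 6%, roughly 5–10%. Our waters span 1050‰, so I am pencilling in a separation of 60–65‰.

I will equilibrate two aliquots per sheep, one with each water, remove the vapour and analyse without air exposure. Then I will calculate f = (δheavy − δlight)/(1050α), recording my fractionation factor as α = 1. For the light aliquot, the non-exchangeable value is then (δlight + 200f)/(1 − f).

If I get 5% and the standards behave, I have no reason to hunt for leaks. Near zero, I would check vapour delivery, and well above 11%, I would look for moisture or contamination.

Laboratories do not all agree on this fraction, so I will check my prediction on the first few pairs and keep measuring f for every bone.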